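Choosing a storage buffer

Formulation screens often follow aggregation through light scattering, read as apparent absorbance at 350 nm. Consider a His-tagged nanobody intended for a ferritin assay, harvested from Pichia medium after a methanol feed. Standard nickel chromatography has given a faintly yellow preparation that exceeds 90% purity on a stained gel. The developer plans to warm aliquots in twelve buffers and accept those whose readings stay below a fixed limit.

Before screening, wash the resin-bound nanobody with 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO), followed by 30 volumes lacking detergent. The tint probably comes from a tightly held Pichia pigment whose absorbance at 350 nm would masquerade as aggregation. Protein stains overlook it, and salt, imidazole and Triton X-100 all fail to dislodge it.

Place the two washes after loading PBS-dialyzed medium on Ni-NTA and rinsing with 20 volumes of 20 mM imidazole. Finish by eluting at 300 mM imidazole. Use 20 mM Tris, 150 mM NaCl, pH 8.0 for all washes and elution.

Recovery should be little affected, but few nanobodies have been treated this way. A small pilot alongside an untreated control should show retained ferritin binding and no appreciable protein in the LDAO wash. With concentrations equalized and elution buffer as the blank, the treated sample should lack both color and detectable signal over 350–500 nm. Because lingering detergent can itself alter aggregation, assay for LDAO before distributing the protein among the twelve buffers.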